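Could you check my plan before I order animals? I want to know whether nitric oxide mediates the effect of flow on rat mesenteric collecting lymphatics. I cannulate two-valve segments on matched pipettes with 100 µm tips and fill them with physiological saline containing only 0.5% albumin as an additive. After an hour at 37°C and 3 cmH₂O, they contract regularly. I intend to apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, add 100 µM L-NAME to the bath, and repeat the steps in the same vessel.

Your design is suitable, so go ahead. It would run into trouble with segments of three or four valves, which rarely slow at these gradients, probably because their extra resistance leaves too little shear. Such segments usually need 1 mM luminal L-arginine, and because that competes with L-NAME, blockade has to move to separate, unsupplemented vessels. Yours have two valves and contain no arginine. Most should respond as they are, and each can serve as its own control.

Superfuse with albumin-free saline and hold each pressure pair for two minutes, recording frequency and amplitude. Expect frequency to fall to roughly half of baseline, although an occasional vessel will not respond. Return to 3/3, allow up to ten minutes for recovery, and require at least 75% of the starting amplitude.

Then apply 100 µM L-NAME for 20–30 minutes and repeat the series, expressing each run relative to its own 3/3 baseline. If the inhibition shrinks or disappears, you can read that in the usual way, as evidence that nitric oxide contributes.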